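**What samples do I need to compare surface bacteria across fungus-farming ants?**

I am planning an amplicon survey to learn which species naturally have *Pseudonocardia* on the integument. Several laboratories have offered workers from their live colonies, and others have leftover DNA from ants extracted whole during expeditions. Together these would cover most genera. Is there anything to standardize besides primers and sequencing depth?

**Best answer:** Origin and tissue matter more. Ask for newly emerged and foraging workers preserved at capture, from multiple colonies per species, then sequence propleural plates and guts separately. Let those plates decide presence or absence, and leave species without them unscored.

Both offers could exaggerate host range. Laboratory life can add cuticular *Pseudonocardia*, and its faithful retention by *Acromyrmex* cannot vouch for other ants. Expedition extracts may instead contain almost indistinguishable gut strains. Nobody knows how often laboratory gains occur, so ask donors for field-preserved nestmates to compare with their live stock.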